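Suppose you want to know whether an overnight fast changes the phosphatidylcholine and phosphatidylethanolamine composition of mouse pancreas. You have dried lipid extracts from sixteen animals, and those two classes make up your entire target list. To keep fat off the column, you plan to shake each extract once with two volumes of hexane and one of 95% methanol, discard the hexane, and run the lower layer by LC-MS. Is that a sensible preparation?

Yes, it is. Some of you will have paused at the 95% methanol, so let's recall when that matters. If you measure ceramides after this partition of pancreas extract, water in the methanol lowers their signal in that layer. Against anhydrous methanol, you give up about a quarter at 2% water and more than half at 5%. Someone measuring ceramides should therefore start at 2% and use the least water that clears enough fat.

But look at our target list. It holds two major phospholipid classes and nothing else. These stay mostly in the methanol with as much as 5% water present. Meanwhile, the triglycerides and cholesteryl esters go mostly into the hexane, which is just where we want them. Cutting the water would rescue a signal that we have no plan to measure.

So add your usual phospholipid standards, mix the two solvents thoroughly with the extract, spin, and collect the lower layer. Treat fed and fasted samples alike, and go ahead with 95% methanol.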